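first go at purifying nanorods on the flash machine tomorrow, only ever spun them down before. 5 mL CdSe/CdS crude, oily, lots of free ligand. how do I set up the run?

I'd run it as a catch and release: load with methanol, so the oil stays a separate phase and holds the rods in a film on the packing, wash out the oil and ligand, then elute with a good solvent. Try 0.5 mL first, treating these settings as starting points.

This suits octadecene crudes and may not carry over to your rods, especially as a TOPO/TOP crude may simply dissolve. Shake a drop with packing and methanol under UV. You want glowing, coated packing, so use the fallback below if you get loose flocs.

Use nonporous C18 glass beads if you have them, with roughly a 10 mL bed for the trial. A C18 silica cartridge is worth trying otherwise, but avoid bare silica, which can strip ligands and hold rods permanently. Put methanol on line A and toluene or hexane on B, have ethanol ready, and equilibrate with three to five column volumes of A.

Warm the crude gently if it is waxy, adding a little toluene if needed, and spin out any solids. Don't crash it first as you would for the centrifuge, because flocs can run straight through. Inject it clear into the methanol stream, at no more than about 5% of the bed volume, or mix it into enough loose beads to look just damp and use a solid load cartridge.

Run at about a quarter to half a column volume per minute. Wash with two elution volumes of A (one fully clears a dye pulse), then half of one of ethanol, which extracts oil and ligand more strongly. Step to 100% B for three to five column volumes. Collect everything and follow the colour, using 400 to 450 nm if your detector allows, since toluene swamps the usual UV channels.

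If colour escapes in methanol, load less and more slowly, or switch to solid loading. If it escapes in ethanol, shorten that wash. If it stays on during elution, pause for five minutes in B. If a dried drop of product is greasy, wash longer next time. Once the trial works, scale the bed with the load or run several portions.

If you have no suitable packing or the rods won't hold, a gravity column of Bio-Beads S-X1 in toluene removes free ligand gently, ideally after one ordinary precipitation. Keep all fractions until you have checked recovery by absorbance, as stray rods can always be spun down.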